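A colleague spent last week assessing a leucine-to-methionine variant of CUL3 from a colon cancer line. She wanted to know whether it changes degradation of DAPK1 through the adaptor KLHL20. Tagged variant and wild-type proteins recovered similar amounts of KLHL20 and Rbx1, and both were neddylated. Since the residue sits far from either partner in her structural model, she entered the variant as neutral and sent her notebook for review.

The entry should read "assembles normally, function untested." None of these blots involves DAPK1. Limited evidence shows that a subtle, distant cullin change can loosen the adaptor's grip on substrate, so activity could even be absent.

She should compare DAPK1 recovered per KLHL20 with each cullin equally expressed, briefly blocking the proteasome so that accumulated DAPK1 cannot disguise weak binding. She should also silence CUL3 and KLHL20 individually in the colon line alongside wild-type lines. Normal recruitment and a comparable DAPK1 rise after verified silencing would support her original call.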